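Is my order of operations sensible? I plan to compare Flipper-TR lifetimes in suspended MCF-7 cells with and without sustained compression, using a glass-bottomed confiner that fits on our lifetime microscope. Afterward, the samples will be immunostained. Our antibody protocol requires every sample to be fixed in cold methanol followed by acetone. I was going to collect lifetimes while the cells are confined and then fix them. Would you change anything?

Your order is right. The time to consider fixing first is when a response would be over before you could image it, as happens after a quick passage through a microfluidic constriction. Suspended MCF-7 cells that are stained alive and put promptly into paraformaldehyde still read longer after compression than controls fixed the same way. That is a useful option once an osmotic control pair agrees in direction live and fixed.

Your protocol, though, requires methanol and acetone. Those solvents extract membrane lipids, and Flipper-TR reports on lipid packing in the bilayer. Any fluorescence remaining afterward would not describe the membrane you compressed. Your confiner also lets you look while the load is applied, so you have no transfer delay to overcome.

Stain the living cells, focus on the equatorial membrane, and use the same temperature and acquisition settings for confined and unconfined samples. Fit a double-exponential decay and compare the component that contributes most photons. Collect all your lifetimes live, then proceed to solvent fixation for the antibody.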